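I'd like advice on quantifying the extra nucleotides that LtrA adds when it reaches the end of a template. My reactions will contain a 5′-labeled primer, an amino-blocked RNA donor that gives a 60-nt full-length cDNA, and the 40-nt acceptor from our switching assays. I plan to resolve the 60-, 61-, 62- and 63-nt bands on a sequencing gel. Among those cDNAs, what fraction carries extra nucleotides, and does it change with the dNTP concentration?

Your bands lie at 60–63 nt, well below the switched products. With substrates of these sizes, the ambiguity is at 90–110 nt, where cDNAs made by LtrA jumping to a second blocked donor run with those made on the acceptor. Someone quantifying that region would need a lane without acceptor to interpret it. Those molecules enter neither your numerator nor your denominator, so the ordinary band analysis is appropriate.

Run the gel far enough to separate single nucleotides, with a labeled 60-nt marker of the same sequence as the cDNA. Use an unsaturated exposure and subtract local background from each band. Add the intensities at 61, 62 and 63 nt, then divide by the sum of all four bands. Each molecule has one end label, so no length correction is needed.

Keep the incubation time and the enzyme and template concentrations constant across the dNTP series, and run independent replicates. Plot that ratio against dNTP concentration and report it as the fraction of these cDNAs carrying non-templated additions.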